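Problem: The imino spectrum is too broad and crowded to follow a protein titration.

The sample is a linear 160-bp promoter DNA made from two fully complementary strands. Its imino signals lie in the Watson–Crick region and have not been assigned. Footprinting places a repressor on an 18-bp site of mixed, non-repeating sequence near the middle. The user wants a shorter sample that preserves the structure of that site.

These signals come from paired G and T bases, and a long duplex gives many broad, overlapping lines. Shortening needs a coarse-to-single-nucleotide search when, as in some multidomain RNAs, cuts can free strands to mispair or break distant contacts. This sample is a fully complementary duplex, so a blunt cut leaves every base with its partner. Simply order both strands covering the footprint plus three or four pairs on each side. Anneal them in equal amounts, check the imino spectrum and binding, and proceed. Weak terminal signals reflect ordinary fraying.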